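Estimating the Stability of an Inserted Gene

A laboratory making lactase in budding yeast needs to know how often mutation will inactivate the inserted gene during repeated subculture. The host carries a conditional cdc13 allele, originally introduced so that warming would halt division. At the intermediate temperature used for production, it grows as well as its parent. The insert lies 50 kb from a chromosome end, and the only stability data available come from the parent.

Such an insert may mutate about four times as fast as predicted. Despite vigorous growth, occasional cells can expose over 70 kb of damage-prone single-stranded DNA. The effect fades by roughly 90 kb, so a more internal site is preferable. Because that boundary is not established across alleles and arms, test it by placing a sole CAN1 copy at each candidate site. Grow at least twelve cultures per strain at production temperature, select at 23°C, and compare median rates from μ = f/ln(Nμ), where f is mutant frequency and N is final cell number.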